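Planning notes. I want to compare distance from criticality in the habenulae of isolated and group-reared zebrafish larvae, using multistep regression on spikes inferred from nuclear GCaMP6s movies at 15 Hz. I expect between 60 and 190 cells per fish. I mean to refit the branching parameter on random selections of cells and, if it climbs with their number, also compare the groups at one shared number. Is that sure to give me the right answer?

No, although it is the right thing to try first. Habenular estimates of m fall as neurons are removed, so an all-cell comparison alone could make whichever group yields fewer cells look less critical.

What will my refits tell me? Averaging many draws at each of several sizes gives me a curve per fish. That shows whether count matters, but it neither identifies the cause nor repairs the estimate. If a curve is still climbing at its last point, that fish's m is a possible lower bound.

What will a shared number buy? It removes the inequality in counts. But the remaining bias can depend on the true m, so the two rearing groups need not be underestimated equally. I will also lose cells, along with any fish below my cutoff.

So I will let the curves choose. If they are level across my range, every cell stays. Otherwise I will match as high as practical, average over draws, see whether the rearing difference holds at other counts too, and present that next to the all-cell result.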